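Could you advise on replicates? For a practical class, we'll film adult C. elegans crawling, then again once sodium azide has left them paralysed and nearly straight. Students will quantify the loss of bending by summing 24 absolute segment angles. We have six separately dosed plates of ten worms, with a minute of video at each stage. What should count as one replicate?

Before counting anything, I'd ask whether a score that lumps different movements together can register your effect. Lumping conceals a response when one ingredient holds steady or moves against another. Crawling worms often exchange undulation for turning, so a neural study should rebuild undulation from the first two principal components of posture, take the remainder as turning, and average each amplitude around activity peaks in forward movement.

Your animals, though, finish nearly straight. Both kinds of bend collapse together, and neither can compensate for the other. The ordinary total will show the loss well.

Use it as planned. Average over frames and then over worms, calculate one before-and-after difference per plate, and treat those six differences as your replicates.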